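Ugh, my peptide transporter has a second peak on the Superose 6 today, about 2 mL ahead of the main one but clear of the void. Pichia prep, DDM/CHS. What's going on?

It's most likely a dimer or small oligomer of your transporter, assuming a 24 mL column. Run both peaks on SDS-PAGE without boiling, and reinject a little of each. The usual causes, likeliest first, are these:

- The protein has self-associated through overconcentration or delipidation. You'll see the same band in both peaks, with no extras. If the early peak redistributes on reinjection, it's reversible, so load more dilute. If it persists, shorten the prep, keep it cold and mix between short concentrator spins.
- Today's buffer is short of detergent or CHS. Suspect this if you changed stocks or the main peak keeps generating the early one. Remake it with about 0.03% DDM, 0.003 to 0.006% CHS, 150 mM NaCl and 5% glycerol.
- A Pichia contaminant has come through. Alcohol oxidase is a roughly 600 kDa octamer that gives a band near 75 kDa and can stick to nickel resin. Wash with 30 to 40 mM imidazole, or add tag cleavage and reverse IMAC. A yellow fraction with several extra bands, especially after adding a ligand at extraction, could be your transporter bound to a host complex such as cytochrome c oxidase. That may not happen with your protein, so check the bands by mass spectrometry against the Pichia proteome.

If the main peak is symmetrical and stays put on reinjection, pool its centre and trailing side and carry on. Should the problem recur with fresh buffer and gentler concentration, exchange into LMNG/CHS on the affinity resin. Save an aliquot before concentrating next time, since running it will show whether the concentrator is to blame.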